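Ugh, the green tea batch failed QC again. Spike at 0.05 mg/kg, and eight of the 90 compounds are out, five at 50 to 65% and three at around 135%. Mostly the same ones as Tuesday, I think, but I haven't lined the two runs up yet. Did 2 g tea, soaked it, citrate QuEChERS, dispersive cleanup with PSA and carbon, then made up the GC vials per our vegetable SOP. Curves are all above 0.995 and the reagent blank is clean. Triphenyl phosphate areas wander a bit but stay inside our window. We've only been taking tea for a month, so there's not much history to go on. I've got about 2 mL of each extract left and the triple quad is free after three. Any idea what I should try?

My best bet is a calibration mismatch, if your vegetable SOP uses solvent or vegetable-matrix standards. Tea could explain the highs through enhancement, while the lows could be either matrix effects or cleanup losses.

Before three, line up the two runs, since the same failures would suggest a systematic cause. Then inject your usual standard, the QC extract, unspiked tea extract, and that tea extract spiked in the vial at the QC level (10 ng/mL for 2 g in 10 mL, undiluted). Use 200 µL portions with matching solvent and protectant, and subtract any native residues.

- If the vial spike shows the same bias, calibrate in blank tea, or use standard addition if you have none. If the lows include paraoxon-methyl or fenchlorphos oxon and your SOP adds gulonolactone, also try the standard and vial spike without it, since protectant and matrix together may suppress these two.
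- If the vial spike reads near 100% but the QC stays low, the loss is in preparation. Carbon traps planar compounds such as hexachlorobenzene and quintozene, so use less or try 3:1 acetonitrile/toluene during cleanup.
- If the lows are base-sensitive, such as captan, folpet or chlorothalonil, shorten PSA contact and promptly add 10 µL of 5% formic acid in acetonitrile per mL.
- If the highs appear in unspiked tea, check ion ratios to distinguish real residues from interference.

Compare raw areas too, because carbon can retain triphenyl phosphate and inflate results. A calibration problem can be fixed with today's extracts, but preparation losses mean re-extracting.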